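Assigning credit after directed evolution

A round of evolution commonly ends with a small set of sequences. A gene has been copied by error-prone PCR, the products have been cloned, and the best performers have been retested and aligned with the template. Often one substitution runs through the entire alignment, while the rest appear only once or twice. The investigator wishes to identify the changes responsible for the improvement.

Every library clone in this alignment has passed selection, so nothing shows how common the substitution was beforehand. The template is a poor guide, since a minority species hidden in it can expand to dominate the library during construction. Further copying errors then give that lineage the appearance of many unrelated clones. A neutral change present in 90% of a library will be shared by five winners more often than not.

Reserve part of the sequencing budget for randomly picked, unselected members of the same library, grown with selection for the vector alone. Four out of sixteen reads is a reasonable allowance. Tabulate all changes in both groups, counting duplicate winners once. Include silent changes, because one that always travels with the substitution points to a common ancestor.

Regard changes seen in both groups as likely background. Among the remainder, favor those that cluster or have similar chemistry. Then measure these and the shared substitution as single mutants of a purified, verified parent. If no unselected material survives, describe the shared substitution's effect as unknown until it has been measured.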